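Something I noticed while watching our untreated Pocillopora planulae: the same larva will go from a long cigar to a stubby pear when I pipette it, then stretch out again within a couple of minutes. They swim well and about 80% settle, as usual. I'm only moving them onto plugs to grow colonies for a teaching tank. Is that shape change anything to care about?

No, that's normal. Planulae are soft and muscular, and they contract when they're touched or feel the flow in a pipette, then lengthen as they relax. They also change shape on their own while exploring a surface. With recovery in a couple of minutes, good swimming and your usual 80% settlement, yours sound healthy.

Carry on moving them as you are. A plastic transfer pipette trimmed to a 2 to 3 mm opening is gentle enough if you draw slowly and release them underwater. Pocillopora larvae can stick inside pipettes, so move a few at a time and check that they have all come out.

Use plugs conditioned in the tank for a few weeks, and keep the flow low until the spat have attached firmly, usually within a few days. They often choose edges and undersides, so look there before deciding a plug is empty. Once they're growing, keeping algae from crowding them is the main job.

You'll also see larvae shorten and flatten into a disc as they settle, which is the start of metamorphosis. The quick cigar-to-pear response would make a nice demonstration for students under a dissecting scope.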